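A blot of warmed yeast can show a protein that ought to have vanished. In my reading, a heat-sensitive mutant apparently rescued by a second deletion can really have recovered that protein, possibly through a compensating mutation. Independent isolates can mislead together, because each faces the same selection.

Then there are cultured cells given a gene editor with polyethylenimine. The edited fraction can drop during passage although the edit is irreversible, probably because the most heavily dosed cells lag behind. Both cultures seem to drift toward members that aren't paying the price of the experiment.

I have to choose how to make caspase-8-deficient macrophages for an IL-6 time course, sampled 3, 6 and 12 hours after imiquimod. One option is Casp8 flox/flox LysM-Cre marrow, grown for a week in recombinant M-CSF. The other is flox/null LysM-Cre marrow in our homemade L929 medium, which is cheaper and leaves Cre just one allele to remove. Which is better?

Either way, a harmful change precedes many divisions, so efficient alteration needn't mean many altered descendants. Progenitors stripped of caspase-8 would fall behind like the heavily dosed cells. Escapers would display the supposedly missing protein, like the yeast, and extra mice would repeat the error. I would underestimate the rise in IL-6.

The analogies can't tell me which cross suffers more. What is known is that flox/null in L929 medium can fail, while flox/flox in M-CSF can deliver deleted macrophages. Possibly the second excision delays complete loss until cells tolerate it.

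I'll take the first option, at 100 ng/mL M-CSF, with Cre-negative littermates. I'll leave necrostatin-1 out, since it shouldn't be needed and would blunt the response. Because other groups' experience is uneven, I'll run a pilot and require PCR and immunoblot evidence of deletion in the differentiated cells.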